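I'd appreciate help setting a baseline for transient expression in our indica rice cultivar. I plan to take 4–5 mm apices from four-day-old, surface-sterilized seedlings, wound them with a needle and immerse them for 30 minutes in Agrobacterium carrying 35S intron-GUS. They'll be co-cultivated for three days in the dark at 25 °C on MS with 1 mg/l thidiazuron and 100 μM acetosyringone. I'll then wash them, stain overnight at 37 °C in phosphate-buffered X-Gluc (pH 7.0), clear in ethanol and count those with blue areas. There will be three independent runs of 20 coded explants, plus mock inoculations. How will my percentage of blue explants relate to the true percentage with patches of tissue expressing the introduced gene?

I first wonder whether anything could turn blue without the rice expressing the gene. Agrobacterium will survive the wash, and 35S can be active in bacteria, but they cannot splice the intron, so they should make no working enzyme. Rice can have some glucuronidase activity of its own, but that favours acidic conditions and is largely suppressed at pH 7.0. To inflate the count, it would have to produce visible patches, which would also appear in the wounded mock explants. I expect those to stay essentially white.

Then I ask whether real patches could be missed. X-Gluc penetrates cuticle and tightly wrapped leaf bases poorly, so a tiny, buried patch might go unstained. However, these pieces are small, cut and punctured, and the cells that bacteria could reach should mostly be accessible to a small substrate overnight. Ethanol clearing helps expose faint staining. An explant also needs only one visible patch to count, so I would lose it only if all its patches were missed. Any spreading of the blue would enlarge a spot without changing that score.

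I therefore expect your percentage of blue explants to track the true percentage with expressing patches closely, perhaps falling slightly short where expression is very weak. With clean mocks, I would use it directly as the baseline for transient expression after three days of co-cultivation.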